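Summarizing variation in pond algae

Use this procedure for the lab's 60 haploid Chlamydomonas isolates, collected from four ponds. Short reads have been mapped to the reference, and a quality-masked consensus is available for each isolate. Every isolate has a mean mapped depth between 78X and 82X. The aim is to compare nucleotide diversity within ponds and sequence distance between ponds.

When depths vary widely, shallow genomes appear too close to the reference, and isolates must be selected by depth. These all sit near 80X, so the ordinary calculation applies.

1. Include all 60 isolates, because none is disadvantaged by shallow sequencing.
2. Divide each pair's mismatches by the positions called in both, including invariant ones, so that gaps are not counted as matches.
3. Average within and between ponds, which gives π and Dxy respectively.
4. Compare ponds directly, since depth cannot explain their differences. Absolute values may still run low because very divergent reads can fail to map.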